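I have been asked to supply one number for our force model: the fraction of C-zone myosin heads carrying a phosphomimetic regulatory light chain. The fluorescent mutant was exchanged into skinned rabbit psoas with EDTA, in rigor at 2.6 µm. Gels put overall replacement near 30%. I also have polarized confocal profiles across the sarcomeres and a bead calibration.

Entering 30% would probably overstate it. Rigor exchange favors sites outside overlap, here much of the proximal P-zone, apparently because access matters more than cross-bridge strain. I will fit total intensity with separate P-, C- and D-zone densities, blurred by the bead profile, allowing for nonspecific binding. C-zone replacement is then 30% times the C-zone density divided by the head-weighted mean density. Not every lab finds this bias, so I will check that the zonal model fits better than a uniform one before handing over a corrected number.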